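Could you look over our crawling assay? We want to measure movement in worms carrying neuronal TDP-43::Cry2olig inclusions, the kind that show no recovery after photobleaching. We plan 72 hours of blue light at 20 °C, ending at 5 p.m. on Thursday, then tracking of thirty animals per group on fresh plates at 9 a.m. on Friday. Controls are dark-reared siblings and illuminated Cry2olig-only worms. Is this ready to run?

Your plan relies on a brief observation of no change to cover a much longer wait. Over a short interval, a slow process is indistinguishable from one that never happens. Immunologists meet this in stimulated horse blood, where the neutrophil burst peaks late, for unknown reasons, and looks weak if recorded on another mammal's schedule.

Your short recording is the photobleaching test, which detects exchange over seconds or minutes, and your wait is sixteen hours. By Friday you could be tracking worms with few inclusions. You might then read normal crawling as proof that inclusions are harmless, or blame lingering damage on inclusions that have gone.

TDP-43::Cry2olig inclusions can remain immobile through six hours of darkness and nevertheless dissolve at roughly twelve, eventually leaving mainly nuclear signal. Not every lab finds this, so check your line by counting inclusions in separate cohorts at 0, 1, 6, 12, 16 and 24 hours. Meanwhile, keep your controls and shift the illumination to run from 9 a.m. Tuesday to 9 a.m. Friday. Start tracking immediately, finish within six hours, and image siblings during the session to confirm that inclusions remain.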